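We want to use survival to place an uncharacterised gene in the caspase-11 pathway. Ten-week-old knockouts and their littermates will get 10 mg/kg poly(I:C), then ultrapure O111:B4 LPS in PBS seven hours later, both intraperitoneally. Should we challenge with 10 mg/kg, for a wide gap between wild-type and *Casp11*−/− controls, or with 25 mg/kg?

You would be assigning a gene to a pathway from an outcome that has other requirements. When an outcome needs two things, losing either prevents it, and the two losses look alike. Death at moderate LPS doses can need TLR4 as well as caspase-11, so at 10 mg/kg a gene serving only TLR4 could be filed in the wrong pathway.

Poly(I:C) priming does not by itself remove the need for TLR4. Start at 25 mg/kg, a figure from just one colony, and pilot for the lowest dose that reliably brings primed *Tlr4*−/− mice to humane endpoints, watching beyond 48 hours. Confirm that *Casp11*−/− mice keep an advantage, but accept that only about a quarter may survive. Test your line at that dose, and check that any protection persists on a *Tlr4*−/− background.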